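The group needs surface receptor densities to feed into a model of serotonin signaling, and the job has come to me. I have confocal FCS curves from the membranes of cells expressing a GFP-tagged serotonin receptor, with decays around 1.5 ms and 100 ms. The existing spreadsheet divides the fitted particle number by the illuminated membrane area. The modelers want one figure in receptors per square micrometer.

First I must double the pinhole diameter and see whether the faster decay slows. If it does, it is diffusion, probably of receptor on internal membranes, and calling it blinking would overstate surface density. If it holds steady, I can treat it as photophysics.

For diffusion, I will fit slow 2D plus fast 3D terms, all multiplied by a photophysics factor initialized at 5–10 µs. With particle number N, fast amplitude fraction f, and lateral focal radius w₀, density is approximately (1 − f)N/(πw₀²). I must tell the modelers that this assumes equally bright, single-receptor particles.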